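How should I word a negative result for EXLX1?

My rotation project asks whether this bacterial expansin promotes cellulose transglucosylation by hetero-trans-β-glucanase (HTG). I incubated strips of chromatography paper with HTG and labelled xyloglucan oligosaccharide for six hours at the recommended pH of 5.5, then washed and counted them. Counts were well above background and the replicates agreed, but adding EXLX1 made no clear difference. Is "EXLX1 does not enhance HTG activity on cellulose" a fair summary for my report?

Best answer: You can only say that you detected no enhancement at pH 5.5. That is HTG's optimum, and it is where EXLX1 is liable to look inactive. Stimulation is more likely on either side, chiefly near 4.5 and more modestly between 6 and 6.8. To answer the broader question, repeat the comparison across that range.

Make a grid of pH 4.5, 5.5, 6.0 and 6.8 against expansin or matched buffer, with no fewer than three replicates per cell. Verify each pH in a large mock reaction that includes the protein storage buffers. Run the grid on untreated filter paper and on paper pretreated with 6 M NaOH, which is a much better substrate.

For each reaction, apply 20 µL containing 0.4 µg EXLX1, or its buffer, to 20 mg of paper. Start it with 10 µL of a mix containing HTG, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA), and hold it at 22°C. Do not assume that six hours suits every condition. Follow a preliminary time course for 24 hours, and adjust time and enzyme dose until all are linear.

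Quench with formic acid. Wash in 6 M NaOH, first for 12 hours at 20°C and then for one hour at 100°C, to leave only covalently attached label. Hot alkali demands resistant vessels and face protection. Leave the paper under running water overnight, then dry and count it.

Correct for inactivated-HTG blanks, and report both v(with)/v(without) and v(with) − v(without) at each pH, where v is the rate. The ratio alone overstates gains when the control is slow.

If a pH responds, look there for increasing stimulation with 0, 0.4 and 0.8 µg EXLX1, no product without HTG, persistence in 16.7 mg/mL BSA, and no stimulation on soluble xyloglucan.

Knowledge of this pair comes from limited test-tube work with crude proteins, so your peak may fall elsewhere. Whatever you find, state the pH range in your conclusion.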